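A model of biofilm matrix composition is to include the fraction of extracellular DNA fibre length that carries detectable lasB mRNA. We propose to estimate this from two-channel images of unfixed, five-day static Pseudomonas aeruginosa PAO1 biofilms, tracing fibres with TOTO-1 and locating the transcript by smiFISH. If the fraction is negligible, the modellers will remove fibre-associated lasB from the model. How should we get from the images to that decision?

A hasty estimate from intact biofilms would put the fraction near zero and remove the term for the wrong reason. To see why, follow how a fibre comes to be scored.

Its brightness can be represented as I = B + kA, where B is background, A is the amount of target that probes can bind, and k is brightness per unit of that target. A reading at background says only that A is too small to detect. It does not give the total amount present.

In these biofilms, undigested fibres give no lasB signal, yet partial DNase I digestion makes them label and increases intensity about fivefold. Thus A depends on preparation. The added sites are probably uncovered mRNA, although newly single-stranded DNA is a less likely contributor. Since the gene has both strands and its message has only one, sense-strand probes provide a check. The procedure follows from this.

1. Digest with 0.1 mg/mL bovine pancreatic DNase I at 37°C for 30 minutes, and rinse. Stay at this dose, which leaves fibres visible for tracing. Reserve an undigested reference.

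2. Equilibrate at 22°C for 15 minutes in fresh 40% formamide in 1× SSC.

3. Hybridise overnight at 37°C with FLAP-annealed antisense probes, giving a separate digested sample sense probes instead.

4. Wash, stain for 15 minutes in 2 µM TOTO-1, and image everything at common settings, with contrast chosen for fibres rather than dead cells.

5. Using one background threshold, calculate f = probe-positive fibre length ÷ total traced fibre length for each sample.

6. Compare antisense with sense. If they label similarly, f cannot be assigned to mRNA.

Because digestion can fragment the network, take any native fibre lengths from the undigested reference. Give the modellers f as the fraction detectable after partial digestion, and retain the term if antisense labelling stands clearly above the sense control.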